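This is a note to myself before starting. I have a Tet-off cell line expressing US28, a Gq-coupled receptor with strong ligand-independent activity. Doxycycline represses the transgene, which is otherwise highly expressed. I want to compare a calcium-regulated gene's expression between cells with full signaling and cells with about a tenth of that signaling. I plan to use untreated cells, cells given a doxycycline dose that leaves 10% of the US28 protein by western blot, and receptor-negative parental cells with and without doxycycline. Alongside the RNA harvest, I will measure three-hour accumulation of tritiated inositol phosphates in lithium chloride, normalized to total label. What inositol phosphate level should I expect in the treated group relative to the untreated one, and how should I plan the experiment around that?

Expecting a tenth of the inositol phosphate assumes that output is proportional to receptor. That is attractive for a constitutively active receptor, since each molecule signals without ligand, but everything downstream must also have spare capacity.

At high expression, Gq, phospholipase C or lipid resupply may be limiting instead. Suppose untreated cells carry ten times the receptor needed for half-maximal output. They signal at 91% of maximum, while cells with a tenth of the protein signal at 50%, which is 55% of the untreated rate. Chronic desensitization would probably flatten the relationship further. These numbers are illustrative, but strong activity and high expression make such a reserve plausible.

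The assay can add its own compression. Lithium blocks inositol recycling, so three hours of vigorous hydrolysis draws down a finite labelled pool. If untreated cells convert 1% of the remaining pool per minute, they use 83% of it. A true tenfold lower rate uses 16%, reading as a fifth, and the 55% rate uses 63%, reading as three quarters. Normalizing to total label corrects for loading but leaves this ceiling intact.

Could the background or doxycycline itself be the larger problem? Your parental cells, with and without the drug, already address both. They cannot reveal saturation, however, and neither can the western blot. The real risk is that you compare two strongly signaling populations, see similar RNA levels and wrongly call the gene insensitive.

Expect well above 10% after parental subtraction. My guess is half or more, possibly close to untreated, and I am much surer of the direction than of the figure.

Choose the doxycycline dose by signaling, therefore, before committing to the RNA harvest. Titrate through to full repression, allowing expression to settle, and measure accumulation over a short lithium interval that you have shown to be linear in untreated cells, trying 10 to 30 minutes first. Harvest RNA from lithium-free sister wells at the dose giving a tenth of the parental-subtracted rate, even if US28 is then barely visible on the blot.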